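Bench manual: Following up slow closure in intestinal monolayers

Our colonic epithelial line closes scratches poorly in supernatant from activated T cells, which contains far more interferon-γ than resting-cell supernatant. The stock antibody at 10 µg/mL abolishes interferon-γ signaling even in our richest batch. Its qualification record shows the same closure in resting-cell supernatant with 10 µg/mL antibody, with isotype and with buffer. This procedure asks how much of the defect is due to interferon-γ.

1. Read the qualification record before choosing a dose. Saturation can conceal a rescue when cells need a normal amount of the same factor that inhibits them in excess, and that situation calls for fine titration. Our monolayers close normally under full blockade, so the standard single-dose design applies.
2. Preincubate activated and resting supernatants with antibody at 10 µg/mL. This dose covers our richest batch, so leftover signaling should not cloud a negative result.
3. Prepare both supernatants with 10 µg/mL isotype, and include serum wells. The isotype accounts for nonspecific IgG effects, and serum confirms that the cells can move.
4. Scratch, apply the media and measure percentage closure at a fixed time. Image before the controls close completely, since closed wounds hide differences.
5. Calculate (activated with antibody − activated with isotype)/(resting with isotype − activated with isotype). This gives the share of the defect that blockade reverses.
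6. Repeat with independent donors, because supernatants vary, and read the result directly. Recovery implicates interferon-γ, while any remaining deficit justifies looking at other causes.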